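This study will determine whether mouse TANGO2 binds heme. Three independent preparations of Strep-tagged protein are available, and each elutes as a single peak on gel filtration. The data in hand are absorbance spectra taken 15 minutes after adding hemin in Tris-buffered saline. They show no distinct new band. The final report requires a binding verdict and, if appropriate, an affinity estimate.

We will defer both until a six-hour time course is complete. Ferric hemin can require more than four hours to produce a Soret band in this family, while reductant can accelerate and enlarge it. That timing is mainly known from one bacterial relative.

Reactions containing 10 µM each of protein and hemin, with or without 5 mM fresh dithiothreitol, will be held dark at 20 °C and scanned hourly. The outcome will be buffer-corrected absorbance near 412 nm minus both age-matched, single-component controls. Any titration will use the better condition at its plateau time.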